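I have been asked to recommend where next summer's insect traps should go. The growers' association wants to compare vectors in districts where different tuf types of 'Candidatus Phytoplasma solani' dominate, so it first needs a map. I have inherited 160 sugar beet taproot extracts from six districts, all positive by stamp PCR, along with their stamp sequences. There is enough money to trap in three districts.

The routine would be one nested tuf PCR and an HpaII digest, but that could leave nearly half my roots off the map and label tuf-d as tuf-b. Districts with different infections might look identical. I will order two primer systems and two enzymes now.

1. I will run Tuf1f/Tuf1r and then fTufAy/rTufAy, starting with 20 ng DNA and 0.4 µM of each primer in 25 µL, and carrying over 1 µL of a 1:30 dilution. These conditions come from the stamp assay and may need adjusting. I am looking for about 940 bp on 1% agarose.

2. Every faint or blank sample goes straight to fusAF1/tufBR1, using the original extract, and then to semi-nested fusAF2/tufBR1. This matters most, since it may fill nearly all the gaps. It comes before any repeats or re-extraction. A gradient on a known positive will give me annealing temperatures.

3. I will cut each product in two tubes, with HpaII at 37°C and TaiI at 65°C, and run 8% polyacrylamide gels. HpaII splits tuf-a from tuf-b, while TaiI exposes tuf-d. Amplicon lengths differ, so each system needs its own tuf-a, tuf-b and tuf-d references.

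4. I will sequence to tell tuf-b1 from tuf-b2, starting with tuf-b roots whose stamp falls in the nettle-associated tuf-a cluster.

5. I will also sequence each multilocus genotype and random roots from every locality, trimming longer reads to the fTufAy/rTufAy region before alignment. Tuf-d with any stamp genotype except STOL, its only known partner, gets rechecked.

6. My table will show how many roots each system typed. Double failures stay in as partial genotypes, since they may carry unusual stamp variants.

The evidence for recovery is narrow, and the cause of failure is unknown, so I will check coverage district by district. Only then will I choose the three trapping districts.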